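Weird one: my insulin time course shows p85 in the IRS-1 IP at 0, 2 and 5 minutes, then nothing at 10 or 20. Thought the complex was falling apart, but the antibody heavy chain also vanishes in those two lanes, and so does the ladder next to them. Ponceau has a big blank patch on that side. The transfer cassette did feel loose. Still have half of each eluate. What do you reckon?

That's a failed transfer, most likely from poor contact in the loose cassette. A dissociating complex couldn't take the heavy chain and ladder with it, so your 10 and 20 minute results are still unknown.

1. Check the cassette latch and replace flattened sponges, or add filter paper until the sandwich is snug. If it still feels loose, borrow another cassette.
2. Before risking the remaining eluate, transfer a gel with ladder and spare lysate across its full width. Even Ponceau staining means you're ready. If the patch persists, check the buffer level and electrodes, or switch tanks.
3. Rerun all five time points together, with inputs if you have them, since comparisons between blots are unreliable. Assemble the sandwich wet and roll out bubbles. If you use PVDF, wet it completely in methanol first.
4. Check the Ponceau before blocking, then cut at around 120 kDa. Probe the top for IRS-1, which runs near 180 kDa, and the bottom for p85, so you can normalize without stripping.

If you kept the original gel, Coomassie may show protein left behind on that side. On the rerun, a late fall in p85 is worth following up provided that transfer is even and IRS-1 recovery holds steady.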